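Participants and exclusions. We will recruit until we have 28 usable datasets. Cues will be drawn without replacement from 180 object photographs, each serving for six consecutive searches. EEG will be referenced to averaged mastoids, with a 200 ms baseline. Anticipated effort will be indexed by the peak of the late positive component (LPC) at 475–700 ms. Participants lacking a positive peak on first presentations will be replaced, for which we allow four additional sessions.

This paragraph defines a usable recording by its resemblance to an expected waveform. Such a criterion works only if the expectation suits the stimuli. Otherwise it discards sound data and retains whoever happens, through noise or individual variation, to fit.

The expectation here comes from simple shapes. Object photographs tend to evoke a largely negative waveform, ending in what looks like a frontocentral negative slow wave. Support for this is still limited, and its cause has not been isolated. The negativity is strong on first presentation, precisely where you demand a positive peak, so four replacement sessions could fall far short. It then lessens with repetition. In the participants you keep, the rising voltage would be reported as growing effort despite improving performance.

I recommend basing exclusions, and the allowance for replacements, on artefacts and retained trial counts. State that the component will be named from repetition-collapsed traces at Fz, Cz and Pz and a 475–700 ms map, with a centroparietal positivity indicating an LPC and a sustained frontocentral negativity indicating a slow wave. Replace the peak with each participant's signed mean at Cz for each repetition. Specify distinct measures for the N2 (200–250 ms, Cz) and N400 (350–450 ms, sites taken from the collapsed map). Finally, say in advance that, for a negative slow wave, higher voltage on later presentations means a smaller component.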